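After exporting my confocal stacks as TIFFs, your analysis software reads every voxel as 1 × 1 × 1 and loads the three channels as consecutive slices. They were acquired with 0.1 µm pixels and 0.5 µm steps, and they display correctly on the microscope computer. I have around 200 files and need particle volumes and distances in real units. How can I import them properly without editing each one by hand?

The export has probably dropped the metadata, leaving your pixel data intact. If you still have the originals (such as CZI, LIF or ND2), import those directly or batch convert them to OME-TIFF with Bio-Formats, which preserves channels and calibration. Otherwise, you can repair all 200 TIFFs in Fiji:

1. Open one and check the plane order. If the channels cycle at each depth, the order is xyczt. If all of channel one comes first, it is xyzct.

2. Choose Process > Batch > Macro, select your input folder and a separate output folder, and set the format to TIFF.

3. Paste in this macro, changing the order if needed. It calculates the slice count for each file, so stack depths can vary.

```
n = nSlices / 3;
run("Stack to Hyperstack...", "order=xyczt(default) channels=3 slices=" + n + " frames=1 display=Composite");
setVoxelSize(0.1, 0.1, 0.5, "micron");
```

4. Test it on two or three files and compare them with the microscope display. Each channel should stay the same as you scroll through z, and an image 1,024 pixels wide should measure 102.4 µm.

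5. Load one into the analysis software, confirm the channels and voxel size, then run the rest. Process any files acquired with a different zoom or step size separately.

If the software still shows 1 × 1 × 1, it may ignore ImageJ metadata. I can't tell which package you are using, but try OME-TIFF or look for a voxel size override in its import settings. As a last resort, measure in voxels and multiply volumes by 0.005 to get µm³. For distances, multiply x and y coordinates by 0.1 and z by 0.5 before calculating them, because a finished 3D distance cannot be corrected with one factor.

Redo any segmentation from the faulty imports, and check size filters and smoothing radii, which may now be read in microns.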